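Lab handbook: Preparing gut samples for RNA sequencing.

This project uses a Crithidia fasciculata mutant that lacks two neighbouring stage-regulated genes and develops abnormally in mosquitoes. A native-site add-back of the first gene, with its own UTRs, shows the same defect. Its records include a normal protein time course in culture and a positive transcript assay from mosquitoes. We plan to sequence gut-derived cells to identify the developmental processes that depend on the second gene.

A quick analysis would attribute every remaining defect to the second gene, although the cells might lack both proteins. Control is mostly post-transcriptional, so neither existing record establishes that the first protein is made in mosquitoes. Complete these steps before preparing libraries.

1. Run matched infections with wild type, the mutant, the add-back and a line restored with the uninterrupted locus. If that last line rescues, it defines adequate expression.
2. Collect gut cells during normal expression, and before development diverges if the protein appears that early. Early samples help separate faulty expression from arrest.
3. Immunostain them beside cultured add-back cells with unchanged settings, so that any loss in the insect is visible. Mutant cells from guts supply the background.
4. Score location, intensity and the proportion stained within morphological stages, because different stage mixtures distort averages.
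5. Proceed if the add-back matches the rescuing line. Absence from a normally positive stage implicates the construct, while absence of that stage leaves cause and consequence undecided. Neither result lets you assign the defects to the second gene.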